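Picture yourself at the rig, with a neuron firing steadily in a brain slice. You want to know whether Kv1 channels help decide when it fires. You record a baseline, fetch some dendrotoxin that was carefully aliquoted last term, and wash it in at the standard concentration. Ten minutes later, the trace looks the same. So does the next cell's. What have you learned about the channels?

So far, you have learned very little, because you don't know that you blocked them. This peptide may lose strength within weeks, even when you follow the supplier's instructions and freeze it. You could patch all year from that box and carry the same error into every cell.

So ask when the powder went into solution. If it was more than about a month ago, start again with a new vial, or try your batch on something known to respond. Send it through the same lines onto Purkinje cells and watch for more spontaneous inhibitory currents. The month is a precaution from a single laboratory, with no decay curve behind it, which is why that test counts for more than the calendar.

Now, even good toxin may lower threshold by just 1.5 to 4 millivolts. If the cell also depolarizes, sodium channels inactivate and push threshold back up. Use steady current to put the voltage between spikes back where it began, and then compare. You may call the contribution small once the toxin is proven and your confidence interval excludes a meaningful shift.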